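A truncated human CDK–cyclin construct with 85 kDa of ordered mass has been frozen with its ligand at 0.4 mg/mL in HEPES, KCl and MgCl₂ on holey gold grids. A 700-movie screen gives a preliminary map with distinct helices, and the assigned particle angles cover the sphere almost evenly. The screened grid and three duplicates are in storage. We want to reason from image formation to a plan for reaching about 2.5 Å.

Collect untilted data from the screened grid, and leave the sample recipe as it is.

To see why, start with the fact that each particle image supplies a central slice of the molecule's Fourier transform, perpendicular to the viewing direction. A reconstruction needs these slices to fill the volume.

Small CDK–cyclin complexes sometimes fail this requirement because nearly every particle presents the same face, probably through contact with the air–water interface. Their slices coincide and the map smears. Tilting a single view by θ fills only a fraction sin θ of Fourier space, so such samples are worth refreezing with about 200 µM of a lysine-rich additive peptide.

Here the angles already cover the sphere, so the slices fill Fourier space at zero tilt. A peptide would have nothing to correct and could contribute confusing density. Tilting would lengthen the path through the ice by 1/cos θ, about 15% at 30°, for no useful gain. The remaining need is signal, which comes from averaging more particles. That leads to the following procedure.

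1. Reload the screened grid and choose unexposed squares with ice like that used for the preliminary map.
2. Record at 300 kV and zero tilt, with about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus.
3. Allow for tens of thousands of movies, because each small particle gives little signal.
4. Run motion correction, contrast transfer estimation, picking, 2D classification and 3D refinement as the data arrive.
5. If you need a duplicate grid, screen at least 500 movies from it before committing further time.
6. Refine the combined particles, report overall and directional resolution, and build the model where the density supports it.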